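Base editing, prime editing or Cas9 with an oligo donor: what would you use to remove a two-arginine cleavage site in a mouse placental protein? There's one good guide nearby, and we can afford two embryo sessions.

I'd use Cas9 with a single-stranded oligo donor, provided the guide cuts within about 10 bases of the arginine codons. It lets you choose any replacement residue and is well established in zygotes, which matters with only two sessions.

Change only the arginine just before the mapped cut (P1), preferably to glutamine, which removes the charge but keeps similar bulk. Replacing both as insurance may gain little and risks a null-like mouse. Test the single mutant in cells first, and change neighboring basic residues only if substantial cleavage persists. Avoid lysine, which may still be cut. Order an oligo of about 120 to 140 bases with 50 to 60 base arms and phosphorothioate-protected ends. Include a silent PAM or seed change to prevent recutting, ideally adding a restriction site, and leave splice signals alone.

Electroporate 100 to 150 zygotes, starting around 100 to 200 ng/µl each of Cas9 protein and guide, with 200 to 400 ng/µl donor, or your core's proven settings. Roughly 10 to 30 percent of pups carrying the edit is a reasonable hope. If spare embryos are available, sequence about 20 blastocysts first. Hold the second session until you have genotypes.

The main editing risk is that efficient cutting knocks out both alleles. If the protein is essential in the placenta, you could lose many founders before birth, so lower the Cas9 dose or inject one blastomere at the two-cell stage to obtain viable mosaics.

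Base editing becomes my first choice if nulls are lethal and the target codon falls around protospacer positions 4 to 8, with an acceptable substitution and no harmful bystanders. Prime editing is useful if the cut is too distant for an oligo and the edit lies downstream of the nick, but efficiency varies enough that I'd validate it in mouse cells first.

Sequence founders and confirm the allele in their offspring with long-range PCR, then check loss of cleavage by western blot of placenta, since culture can hide residual cutting. Normal expression and localization don't prove function, so compare homozygotes with wild types and, where available, substrate and protease knockouts. Also check whether the gene is imprinted, and favor male founders for establishing the line, since the mutation could compromise pregnancy.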